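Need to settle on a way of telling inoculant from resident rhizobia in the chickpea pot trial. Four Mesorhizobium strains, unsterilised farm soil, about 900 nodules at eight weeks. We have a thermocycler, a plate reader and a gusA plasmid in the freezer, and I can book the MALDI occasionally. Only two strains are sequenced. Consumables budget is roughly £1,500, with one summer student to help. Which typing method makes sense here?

I'd use strain-specific PCR on crushed nodules, which needs no tagging or culturing. Draft-sequence the other two strains (roughly £200 to £300), then design a multiplex with a different product size for each. Avoid the symbiosis island, which can transfer to residents.

Surface-sterilise nodules, crush in 100 µl water in 96-well plates, heat at 95°C for ten minutes and use 1 µl of a tenfold dilution. Include a general Mesorhizobium amplicon to expose failed reactions. Allow about £800.

First test the primers on all four strains and nodules from uninoculated soil. Freeze half of each crush in 20% glycerol before heating, so you can culture doubtful samples for ERIC-PCR or MALDI.

With one strain per pot, gusA is quicker to score, but only if tagging proves stable and harmless in each strain on plants. Even a stabilised plasmid may be lost, and those nodules would be scored as residents.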